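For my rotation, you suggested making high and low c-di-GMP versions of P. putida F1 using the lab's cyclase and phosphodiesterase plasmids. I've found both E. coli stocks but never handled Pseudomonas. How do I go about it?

I'd electroporate each plasmid, plus empty vector, into F1. It handles much like E. coli, but grows at 30°C and naturally resists ampicillin, so check the markers and inducers before miniprepping.

Per plasmid, wash 2 mL of overnight LB culture three times in room temperature 300 mM sucrose and resuspend in 100 µL. Add 100 ng DNA, pulse at 2.5 kV in a 2 mm cuvette, and recover in LB for two hours. Plate on the appropriate antibiotic (typically kanamycin at 50 or gentamicin at 30 µg/mL), including a no-DNA control. If that fails, mobilizable plasmids can go in by triparental mating. Start with mating if the cyclase is rup4959 on pBBR1, since electroporation may rearrange that construct.

Confirm by plasmid digest or sequencing, as PCR can miss rearrangements, and freeze three clones each promptly, since suppressors arise quickly. Expect more Congo red binding and less swimming with the cyclase, and less biofilm with the phosphodiesterase.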